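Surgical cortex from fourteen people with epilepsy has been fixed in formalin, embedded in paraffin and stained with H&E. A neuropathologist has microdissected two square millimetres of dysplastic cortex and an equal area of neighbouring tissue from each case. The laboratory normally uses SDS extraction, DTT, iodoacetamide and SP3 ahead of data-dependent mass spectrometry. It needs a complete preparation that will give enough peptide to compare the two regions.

The instrument sees only peptides that survive preparation, so each step follows from what the tube contains.

Fixed tissue requires heat and detergent, which also release the stain. Reducing and alkylating at this point can remove up to four fifths of the eventual yield, despite subsequent washes. An eosin reaction with iodoacetamide that hinders digestion is a possible explanation. The decisive move is therefore to separate protein from lysate before adding either reagent.

1. Extract and de-crosslink using only 2% SDS in 300 mM Tris, pH 8, and clear the lysate.
2. Because these samples are microdissected, use 200 µg of beads instead of the usual tenfold mass excess.
3. Drive protein onto them with 2.5 volumes of acetonitrile, shaking for 10 minutes.
4. Collect them magnetically and remove the supernatant. Clear residual contaminants with two 70% ethanol washes and one acetonitrile wash.
5. With the protein now clean, add 80 µL of 50 mM ammonium bicarbonate and reduce in 10 mM DTT at 50 °C for 45 minutes.
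6. Cool to 22 °C and alkylate in 20 mM iodoacetamide for 45 minutes, protected from light.
7. Incubate overnight at 37 °C with one part trypsin per fifty parts protein, then for four hours with a second equal portion.
8. Since SDS can persist, purify the peptides too. Bring formic acid to 1% first, which improves recovery, then acetonitrile to 95%. Allow 10 minutes for binding, rinse with acetonitrile and elute with 2% DMSO.

This reasoning predicts that stained yield divided by unstained yield will approach one for equal tissue amounts. As the evidence is sparse, test both orders on matched surplus sections from several donors. Use a fluorometric peptide assay, since loading equal peptide masses cancels the very difference being sought. Also compare missed cleavages and check that profiles group by donor rather than by stain.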